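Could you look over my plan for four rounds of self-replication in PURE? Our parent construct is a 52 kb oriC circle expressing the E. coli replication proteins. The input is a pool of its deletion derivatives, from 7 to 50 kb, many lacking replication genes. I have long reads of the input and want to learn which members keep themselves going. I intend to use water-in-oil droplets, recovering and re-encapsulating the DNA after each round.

Your input already contains short circles that lack replication genes, and that makes droplets the right choice. Compartments can be needless work when a brief series starts from one intact large circle. There, parasites must first form, probably through breakage and religation, and 8% dextran can suppress their appearance. Yours are present from the first minute, and dextran is not known to remove them. In bulk they would use their neighbors' proteins and look self-sufficient.

Go ahead as planned. Load about 0.1 circle per droplet, so that roughly 95% of occupied droplets hold just one. Mean occupancy is molar concentration times droplet volume in liters times Avogadro's number, which means about 0.17 pM for 1 pl droplets.

First confirm that a single parent circle can replicate at your droplet size, and that a known defective derivative cannot. Then incubate the pool, break the emulsion, quantify the DNA and reload at the same occupancy. Compare each variant's final read fraction with its starting fraction, using the same library preparation, and retest enriched candidates individually.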